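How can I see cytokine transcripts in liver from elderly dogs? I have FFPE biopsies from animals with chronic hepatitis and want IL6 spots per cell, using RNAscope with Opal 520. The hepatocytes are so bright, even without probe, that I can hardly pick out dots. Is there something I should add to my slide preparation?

Opal dye arrives only after amplification, which gives you a dye-free window for bleaching. After probes and AMP1–3, rinse in PBS and give the slides 30 minutes on a white lightbox in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH. Wash well with sterile deionized water and wash buffer, then begin HRP and Opal development. Assembled amplification trees withstand this well enough for counting, whereas bleaching before hybridization weakens staining, probably by degrading RNA. Evidence is limited to human kidney tumor, so compare canine PPIB counts with and without bleaching.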